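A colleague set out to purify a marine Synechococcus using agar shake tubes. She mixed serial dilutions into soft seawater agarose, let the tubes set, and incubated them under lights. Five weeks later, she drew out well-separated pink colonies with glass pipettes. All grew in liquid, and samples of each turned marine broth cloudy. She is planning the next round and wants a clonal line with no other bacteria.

Most people would repeat the tubes at higher dilution, but contaminants can probably swim through the gel, and eliminating them may remove support the cyanobacteria need. She should embed live helpers, such as Alteromonas at 100,000/mL, in a dish of 0.3% agarose medium and cover it with a 0.2 µm filter. She should then apply 10 µL drops averaging about one cyanobacterium and dry them completely. Helper chemicals cross the filter, while drying immobilizes contaminants. Colony counts close to the input support single founders, and broth tests and DNA staining identify the clean picks.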